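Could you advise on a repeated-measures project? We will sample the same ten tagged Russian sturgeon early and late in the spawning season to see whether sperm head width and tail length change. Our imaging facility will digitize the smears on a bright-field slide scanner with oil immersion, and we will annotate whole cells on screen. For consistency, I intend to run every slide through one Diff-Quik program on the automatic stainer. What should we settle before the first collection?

Russian sturgeon sperm heads swell in Diff-Quik even when fixed, and they do so before their tails stain clearly. An automatic stainer will simply repeat that distortion. Its size is unknown, so you cannot assume it cancels between dates. A very short program leaves tails nearly invisible, and substituting eosin also trades swelling against poor outlines.

First, replace the stain with Spermac for both collections. Set 5 minutes in the kit fixative, followed by air-drying for 15 minutes at 37 °C. Program 1 minute in each of A, B and C, adding a tap water wash after all three, and finish by air-drying.

Second, scan some pilot slides, because experience with this approach is limited. Confirm that the scans show as much detail as a microscope at 1000×. Dimensions should approach electron microscopy values, with heads about 1.5 µm across and tails, midpiece included, slightly above 50 µm. Much broader heads point to swelling, while much shorter tails point to undetected tips.

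Finally, annotate about 30 cells per fish on each date and compare within males.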